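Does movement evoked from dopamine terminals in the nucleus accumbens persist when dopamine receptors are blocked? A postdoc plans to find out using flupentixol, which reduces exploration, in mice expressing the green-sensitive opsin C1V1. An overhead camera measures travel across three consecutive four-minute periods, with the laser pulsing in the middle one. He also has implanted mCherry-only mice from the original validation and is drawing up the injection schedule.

An animal's response to light delivery can depend on its drug state. A mouse that normally ignores a laser may move in response to it after dosing, without any opsin.

Define Δ as distance per minute during pulses minus distance per minute beforehand. Let a be the average nonspecific change under vehicle, b its shift under flupentixol, s the true stimulation effect and k the amount blocked. The expected values follow:

| Group | Vehicle | Flupentixol |
|---|---|---|
| mCherry | a | a + b |
| C1V1 | a + s | a + b + s − k |

Finding a = 0 says nothing about b. Even with total blockade, drugged C1V1 mice would still rise by b.

He should therefore fill all four cells, using matched light exposure and counterbalanced injections separated by washout. Subtracting mCherry from C1V1 under flupentixol isolates s − k, whose confidence interval must lie above zero before he claims persistence. The same subtraction under vehicle gives s, and the gap between them gives k. Imprecise estimates settle nothing.

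Evidence about b is limited, so he should estimate it from the mCherry row.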